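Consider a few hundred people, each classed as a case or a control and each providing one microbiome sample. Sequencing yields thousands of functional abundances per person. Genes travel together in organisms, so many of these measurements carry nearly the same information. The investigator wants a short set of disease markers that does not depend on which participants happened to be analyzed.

Because correlated features substitute for one another, a random forest distributes credit among them partly by chance. This motivates demanding selection in ten train/test splits. If a feature passes each with probability q, then, treating splits as independent for illustration, it passes all with probability q¹⁰. That is about 0.60 for q = 0.95 but 0.03 for q = 0.7. Modest instability therefore empties lists, while substitutes preserve accuracy.

We consequently need steady scores. Gini importance sums sample-weighted reductions in 2p(1−p), where p is a node's case fraction. Average its normalized values across 20 forests per split, with differing seeds and validation subsets. This tends to reproduce better than SHAP, an empirical tendency on which laboratories disagree, so compare selection frequencies on matched splits.

Since the number of useful features is unknown, cut each descending curve at its greatest drop below the line joining its ends. Refit and repeat for up to five rounds, intersecting each time.

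Redundancy also means that easily separated classes retain high AUC as informative features disappear. Hence, inspect earlier rounds whenever the best-AUC list is tiny, and validate independently.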